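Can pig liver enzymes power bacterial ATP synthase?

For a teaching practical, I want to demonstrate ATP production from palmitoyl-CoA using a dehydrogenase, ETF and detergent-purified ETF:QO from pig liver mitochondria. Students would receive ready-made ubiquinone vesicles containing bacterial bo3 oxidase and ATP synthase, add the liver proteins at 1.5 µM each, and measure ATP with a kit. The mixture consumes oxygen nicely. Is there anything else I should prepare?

Best answer: Prepare vesicles that already contain ETF:QO. Add ATP synthase, bo3 oxidase and ETF:QO to liposomes in 0.5% cholate, incubate for 15 minutes at 4 °C, then desalt and pellet. Students add the soluble components.

Supplied afterwards, ETF:QO can sustain oxygen uptake while spoiling ATP synthesis, probably by letting protons escape. Trouble can begin near 0.5 µM, even where NDH-2 is tolerated at twice that. This figure applies to bacterial enzyme, so check yours by titrating it into vesicles driven by NDH-2 and NADH. Before class, confirm that you get uncoupler-sensitive ATP.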